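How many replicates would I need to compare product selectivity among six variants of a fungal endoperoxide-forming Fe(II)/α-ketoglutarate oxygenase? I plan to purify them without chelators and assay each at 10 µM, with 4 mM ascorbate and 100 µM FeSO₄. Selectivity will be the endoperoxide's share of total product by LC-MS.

Most people would worry about unequal expression, but you are matching enzyme concentrations. My concern is that a labile product waits among reactive ingredients, which can convert it into something you then count separately. Likewise, digesting transfer RNA for analysis leaves certain modified uridines partly as a heavier product, probably made during cleavage, so they are undercounted.

Here, excess Fe(II) probably attacks the peroxide, yielding an isomer of equal mass. The endoperoxide's share could read low, and you would credit your variants with a reaction that happened in solution. Replication cannot remove that bias.

First assay every variant without added iron, using only its copurified metal, and keep 100 µM FeSO₄ for a side-by-side comparison. Treat any peak that takes over with iron as suspect. For inactive variants, try loading with iron and desalting. Then start with three independent preparations each, assayed without the supplement, and let their scatter tell you whether you need more.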